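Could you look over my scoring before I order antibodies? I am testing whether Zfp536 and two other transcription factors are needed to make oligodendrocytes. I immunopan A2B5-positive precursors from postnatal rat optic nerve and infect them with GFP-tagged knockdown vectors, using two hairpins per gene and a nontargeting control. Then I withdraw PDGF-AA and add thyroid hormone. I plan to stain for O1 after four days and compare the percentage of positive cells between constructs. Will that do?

The detail that matters is your source of cells. Optic nerve precursors already belong to the lineage, start essentially O1-negative, and gain O1 within days of differentiating. Your plan is sound.

Work with these factors needs different scoring when Sox10 cocktails are used to convert adipose stromal cells. Those cells have O1, CNPase, MBP and MOG before anything is added, and Sox10 by itself produces O4 and growth without a full change of fate. There I would insist on myelin-associated glycoprotein with branched morphology, and on waiting at least three to four weeks. You have neither that starting background nor forced Sox10, so order the O1 antibody.

Fix one coverslip at the medium change to record the baseline. On day four, stain for surface O1 without detergent and counterstain nuclei. Score coded images as 100 × O1-positive, GFP-positive cells / all GFP-positive cells. Compare each hairpin with the nontargeting control across independent isolations. Verify knockdown, record GFP-positive cell numbers to catch cell death, and trust an effect most when both hairpins agree.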